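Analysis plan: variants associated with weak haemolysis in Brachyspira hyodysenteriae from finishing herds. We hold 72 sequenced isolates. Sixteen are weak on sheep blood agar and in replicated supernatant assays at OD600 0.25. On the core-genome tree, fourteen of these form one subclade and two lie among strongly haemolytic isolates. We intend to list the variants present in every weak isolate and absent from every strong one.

Two apparently weak isolates sit outside the weak subclade, and their broth results come only from thin cultures. They could represent independent origins, or they could become fully haemolytic at higher density. Under our perfect-separation rule, one wrong label could remove a real marker.

We will retest these two first, alongside a subclade member, and then the remaining candidates. Independent cultures will be harvested at OD600 0.25 and 0.55, within 0.05, with matched strong and weak controls. Lysis of washed sheep erythrocytes will be calculated from absorbances as 100 × (sample − broth)/(detergent − broth), with saturating supernatants diluted. Since 0.55 is only a working value, rising activity will prompt a later harvest.

Comparisons with the reference will be made per density, corrected for multiplicity and judged against control variation. A weak label requires a clear deficit at both densities. Isolates that catch up will be labelled strong and flagged, and the association will be run with and without them. Tree position alone will change no label. Variants confined to the subclade may reflect ancestry.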